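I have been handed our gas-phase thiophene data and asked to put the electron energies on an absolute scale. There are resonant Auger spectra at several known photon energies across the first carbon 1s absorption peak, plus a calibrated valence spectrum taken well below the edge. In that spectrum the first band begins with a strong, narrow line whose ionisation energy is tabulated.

That narrow line is tempting, but will I still be able to find it on resonance? The nuclei move while the core hole lives, so intensity can drain from the origin into higher vibrational levels. If I label one of those as the origin, my kinetic energies come out too high, probably by a tenth of an eV or a few tenths. Matching leading edges would not save me, since the edge changes too.

What I need is the band that best keeps its shape. I will match resolutions and lay every isolated one-hole band over its direct counterpart at each photon energy, letting height and offset float. The least altered band with a measurable, recognisable peak wins, even if it is broad.

I will read that same peak's binding energy, BE_ref, from the direct spectrum, measure its resonant position, KE_ref, and add Δ = (hν − BE_ref) − KE_ref to each axis. If Δ follows the absorption profile at fixed analyser settings, I should suspect my reference. If no band holds steady, I need a calibrant gas or off-resonance spectra at identical settings.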